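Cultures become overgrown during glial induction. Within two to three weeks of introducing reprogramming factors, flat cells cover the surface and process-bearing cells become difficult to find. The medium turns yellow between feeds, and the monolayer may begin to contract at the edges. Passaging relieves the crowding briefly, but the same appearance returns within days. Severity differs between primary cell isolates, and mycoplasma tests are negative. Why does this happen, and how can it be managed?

The flat cells are most likely unconverted starting cells, usually fibroblasts or stromal cells. Only a minority convert, and these divide slowly, while the rest keep growing on residual serum, FGF2 and PDGF. The crowded sheet acidifies the medium and pulls itself off the surface. Passaging carries the same mixture forward, and isolates differ in growth rate and transduction efficiency.

The causes to address, likeliest first, are these:

- Untransduced cells have escaped selection. Run a kill curve for each isolate, then select for three to seven days, starting about 48 hours after transduction. Puromycin usually works at 0.5 to 2 µg/mL if the vector carries resistance.
- Conditions favour the starting cells. Seed at about 5,000 to 10,000 cells/cm², lower for fast isolates, and wash out serum at induction. Try halving or omitting FGF2, checking that glial yield does not fall too.
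- Transduced cells are only partly reprogrammed. In rat adipose stromal cells, Sox10 alone can drive proliferation and O4 expression while the cells stay flat. Use early passages and a single vector carrying all factors, and replenish doxycycline every two days if the system is inducible.

To distinguish these, stain a crowded well for the introduced factors, Ki67 and a glial marker, such as O4 for oligodendrocyte lineage cells. Factor-negative flat cells indicate poor delivery, escape from selection or silencing, whereas factor-positive ones suggest stalled conversion, even if O4-positive. Widespread Ki67 supports reducing mitogens. If astrocytes are the target, check GFAP and S100β first, because they can also be flat.

For cultures already overgrown, feed daily and separate the populations before the sheet peels. Dissociate with Accutase, enrich by O4 magnetic sorting or another suitable surface marker, and replate on polyornithine and laminin. Check morphology afterwards, since O4 sorting can retain partly converted cells. A 24 to 48 hour pulse of 1 to 2 µM cytarabine is a last resort, since it also kills dividing glial precursors.

On the next run, compare two or three densities with and without selection. Score glial cells per well as well as percentages, because overgrowth can hide a reasonable yield. For Sox10-based conversion of adipose cells, count branched cells positive for myelin-associated glycoprotein (MAG), allowing at least three to four weeks for them to appear.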